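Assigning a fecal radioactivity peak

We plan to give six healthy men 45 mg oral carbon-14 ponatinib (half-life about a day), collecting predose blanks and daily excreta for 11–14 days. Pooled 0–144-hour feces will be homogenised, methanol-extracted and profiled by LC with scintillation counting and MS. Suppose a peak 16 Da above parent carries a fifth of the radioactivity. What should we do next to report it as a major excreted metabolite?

Scintillation counting measures drug-derived material regardless of how well it ionises, so radioactivity gives the amount and MS gives the identity. A gain of 16 Da suggests one added oxygen, either as a hydroxyl group or an N-oxide.

The pool would mislead if much of the label emerged after 144 hours. However, that is about six half-lives, and even allowing a day or two for gut transit, it should contain the great majority of fecal radioactivity. The daily counts will give the exact share, and a small tail cannot demote a peak this large.

The next step is therefore to identify the peak and express it as a percentage of dose. Confirm the added oxygen by accurate mass, check that the ion tracks the radioactive peak and is absent from predose blanks, and locate the change by MS/MS, ideally against a synthetic standard. Then multiply its share by the dose fraction in the pool, accounting for extraction and column recovery. If the pool holds 80% of the dose, report a major mono-oxygenated fecal metabolite at about 16% of dose.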